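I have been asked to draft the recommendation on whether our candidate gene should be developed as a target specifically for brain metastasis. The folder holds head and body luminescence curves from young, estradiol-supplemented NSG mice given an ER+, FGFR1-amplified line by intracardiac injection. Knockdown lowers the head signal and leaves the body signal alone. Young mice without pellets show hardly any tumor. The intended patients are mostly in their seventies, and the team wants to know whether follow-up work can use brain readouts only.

I cannot call this gene brain-specific from young hosts alone. It is tempting to reason that an old mouse without estradiol would have no body disease worth measuring. But a line like ours can spread and grow both inside and outside the brain in aged mice, even with their ovaries removed. Our pellet requirement describes these cells in young animals. Without added hormone, extracranial tumors might also rely on a gene that was dispensable under supplementation.

I will therefore request control and knockdown cells in mice older than a year, both intact and ovariectomized, alongside young ovariectomized mice with and without estradiol. We should expect systemic disease in most aged controls, set humane limits for it, and allow several months. I also need spare animals, since about a third may die of age-related causes.

Within each host, I will compare head and body curves separately and confirm sites in tissue. If knockdown slows body disease in aged mice, the recommendation should broaden. Few lines have been examined this way, so a pilot comes first.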